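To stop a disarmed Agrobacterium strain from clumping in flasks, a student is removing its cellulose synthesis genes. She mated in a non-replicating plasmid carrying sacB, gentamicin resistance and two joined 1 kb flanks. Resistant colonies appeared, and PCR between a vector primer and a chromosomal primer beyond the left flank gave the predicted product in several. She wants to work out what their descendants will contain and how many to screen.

A deletion requires two successive crossovers, so its yield is the product of three terms:

Deletions = integrants × resolved descendants per integrant × fraction resolving through the opposite flank.

In some strains, the plasmid disappears without ever integrating. The first term is then zero, and no amount of screening changes the product. That case calls for a replicating donor. Here, however, the PCR product joins vector to chromosome, so the first crossover has happened and ordinary resolution is appropriate.

A second crossover through the original flank restores the parent, whereas one through the opposite flank leaves the deletion. With equally active flanks and no growth penalty, the deletion fraction p is about one half. The chance of missing it among n independent resolved colonies is (1 − p)^n. Even at p = 0.2, twenty colonies leave only about a 1% risk.

She should grow two verified integrants overnight without antibiotic, plate on sucrose, and test about twenty gentamicin-sensitive survivors with primers outside both flanks. Sequencing the shortened product confirms the deletion.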